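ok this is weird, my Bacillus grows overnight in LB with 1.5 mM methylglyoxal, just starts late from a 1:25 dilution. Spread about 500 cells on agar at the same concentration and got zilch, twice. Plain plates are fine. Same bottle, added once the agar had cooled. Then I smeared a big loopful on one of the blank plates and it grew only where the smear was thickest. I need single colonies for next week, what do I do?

Your best bet is to lower the concentration in the plates, possibly a long way, because this looks like an inoculum effect. Cells detoxify methylglyoxal, so the millions in a 1:25 dilution can clear it together and then grow, which explains the lag. The thick smear can do the same locally, while an isolated cell dies before making a dent, as diffusion through the agar replaces whatever it removes. Growth in your broth therefore doesn't mean that single cells tolerate 1.5 mM.

If you just need colonies, streak on plain LB and you'll have them tomorrow. If they need to grow on methylglyoxal, pour plates at 0, 0.075, 0.15, 0.25, 0.5, 0.75, 1 and 1.25 mM, adding it to agar at about 50 °C. With diamide, another thiol-reactive compound, Bacillus can need roughly a tenth of the broth dose on plates. The gap may differ for methylglyoxal, so cover the whole range. Use the plates the same day, since it reacts with components of LB. Spot 10 µL of tenfold dilutions of an exponential culture on each, and also spread a few hundred cells per concentration so that this run can supply your colonies. Give them two or three days, bagged against drying, and pick from the highest concentration with a count reasonably close to the plain plate.

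To confirm the cause, inoculate 1.5 mM broth at 1:25 and at tenfold steps below that. If only the heavy inocula grow, it's density. If even a few hundred cells grow, the plates are effectively harsher than the broth, so check the dosing and whether your broth sat longer after the addition. The same plate series solves that problem too.

If you're after resistant mutants, spread around 10⁷ and 10⁸ cells on the same series plus 1.5, 2 and 3 mM. The window can be narrow and shifts with density, so use the lowest dose that gives discrete colonies without background growth. Then restreak any colonies beside the parent, since crowding can protect sensitive cells. Should nothing come up in time, pick colonies from plain LB and compare their lag in methylglyoxal broth at matched starting OD.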